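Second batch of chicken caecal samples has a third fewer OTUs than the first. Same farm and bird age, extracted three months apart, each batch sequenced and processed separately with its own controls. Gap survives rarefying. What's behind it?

My best bet is the separate processing. OTU counts depend heavily on run quality, filtering and clustering, and rarefying doesn't remove spurious OTUs, so the first batch may be inflated.

- Compare abundance cutoffs. One raised to clean up a mock could have stripped real, rare taxa from the second batch.
- Reprocess both with identical trimming in DADA2, learning errors per run, then merge, apply one mild abundance filter and rarefy. If the gap closes, it was analytical. Any mock among your controls will help show whether a run was inflated.
- If it persists, check the first batch's blanks for contamination, and the second batch for lost Firmicutes, which suggests weaker bead beating.
- To settle it, sequence about six existing extracts per batch on one run, alongside fresh extractions of the same samples. A gap only in the old extracts implicates extraction. A gap in both suggests storage or a real flock difference.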